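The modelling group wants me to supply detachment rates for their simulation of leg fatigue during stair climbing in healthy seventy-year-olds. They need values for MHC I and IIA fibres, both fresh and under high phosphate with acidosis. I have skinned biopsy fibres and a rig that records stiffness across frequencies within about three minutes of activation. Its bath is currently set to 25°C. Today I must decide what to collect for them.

I could stay cool to spare the fast fibres and scale the rates upward. However, phosphate with acidosis can slow IIA kinetics at 25°C yet quicken them at 37°C, so the simulation could inherit the wrong sign.

I will measure at 37°C. With glutaraldehyde-fixed ends, an initial activation at 15°C and oscillations of 0.05% of length, roughly 95% of both types should remain usable. That expectation is not widely tested, so I will compare tension before and after every sweep and discard fibres losing over 10%.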